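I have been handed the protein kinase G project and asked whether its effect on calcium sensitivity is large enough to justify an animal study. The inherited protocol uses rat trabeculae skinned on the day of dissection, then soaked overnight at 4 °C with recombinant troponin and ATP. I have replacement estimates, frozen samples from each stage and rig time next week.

Fresh skinned muscle can emerge from that soak with nearly one phosphate per troponin I, probably because its own kinases keep working without warmth or added cAMP. That could hide our effect and make me reject a worthwhile project.

The mechanism is only inferred, so I will run our frozen samples on Phos-tag blots. Anything above (1 − f) × P, with f the replaced fraction and P the fresh level, would suggest overnight phosphorylation.

Could I use inhibitors? They would leave native phosphate behind. Stripping it the evening before would let it return. I need lambda phosphatase after exchange, right before the baseline.

I will give three rigor washes, three more without EGTA but with 1 mM MnCl₂, and an hour in 3,000 units/mL enzyme at room temperature. Three ten-minute relaxing washes follow, then paired curves around the kinase treatment. I want time-matched controls without kinase below 0.1 mol Pi/mol.

My recommendation must mention that other proteins get dephosphorylated too, so I cannot credit troponin I alone.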